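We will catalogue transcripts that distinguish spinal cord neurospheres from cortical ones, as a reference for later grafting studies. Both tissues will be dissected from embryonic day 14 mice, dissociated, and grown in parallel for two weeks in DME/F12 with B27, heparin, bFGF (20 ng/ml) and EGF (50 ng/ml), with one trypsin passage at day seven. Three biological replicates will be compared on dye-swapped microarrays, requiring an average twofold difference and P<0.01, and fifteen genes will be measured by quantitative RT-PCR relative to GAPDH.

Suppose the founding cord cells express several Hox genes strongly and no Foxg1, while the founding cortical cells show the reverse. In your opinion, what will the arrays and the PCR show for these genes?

The prediction depends on whether the founding cells keep their positional identity through two weeks of expansion. Hox genes and Foxg1 report position along the anterior–posterior axis, which is assigned well before embryonic day 14. By then these states are maintained through cell division, including by Polycomb repression of the Hox clusters in the forebrain, and they no longer need the original patterning signals.

Could culture in bFGF and EGF create differences that the embryo never had? These factors do favour certain progenitors and can shift dorsoventral and glial markers such as Olig2, so some entries in the wider catalogue may be specific to culture. For these genes, however, the difference is already present in the founding cells. To change the result, the shared medium would have to erase or reverse it, and FGF's ability to posteriorise neural tissue belongs mainly to much earlier development. Individual Hox levels may drift, but a strong versus absent contrast leaves ample room above a twofold threshold.

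The arrays should therefore show the Hox genes strongly enriched in cord neurospheres and Foxg1 strongly enriched in cortical ones, consistently across replicates and dye orientations, and among the largest differences in the catalogue. Quantitative RT-PCR should agree in direction and will probably give larger ratios, because array background compresses them. Expect Hox transcripts at or near the detection limit in cortical spheres, and the same for Foxg1 in cord spheres.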